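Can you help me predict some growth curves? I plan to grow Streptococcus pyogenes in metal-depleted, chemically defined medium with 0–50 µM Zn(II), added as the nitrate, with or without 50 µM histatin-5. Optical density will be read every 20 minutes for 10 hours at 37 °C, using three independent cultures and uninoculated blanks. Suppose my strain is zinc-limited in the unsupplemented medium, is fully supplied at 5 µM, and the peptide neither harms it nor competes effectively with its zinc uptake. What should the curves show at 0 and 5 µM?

On your assumptions, growth should follow zinc supply, and any zinc bound by histatin-5 remains accessible to the bacteria. What remains is whether the additions bring anything else that matters.

Zinc nitrate at 5 µM supplies only 10 µM nitrate. S. pyogenes is fermentative and does not respire nitrate, and this amount is negligible as a nutrient or osmolyte beside the medium's millimolar components. Even the 100 µM at your highest dose should be harmless, so I would not expect the choice of salt to matter.

The peptide could carry some zinc, since it binds metals. At 50 µM peptide, contamination of 1 mole percent would add 0.5 µM zinc, enough to help a starved culture. Nothing you describe suggests that level in a purified preparation, though, so I would measure zinc in the stock only if the peptide unexpectedly improves growth without supplementation. Its counterions, probably a few hundred micromolar acetate or trifluoroacetate, should have little effect in buffered medium, and any amino acids released from it would add little to a complete defined medium.

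You should therefore see two pairs of essentially overlapping curves. With no added zinc, cultures with and without histatin-5 should both grow poorly, with a lower optical density at 10 hours and probably a slower rise. They may initially track the supplemented cultures while using stored and trace zinc. At 5 µM, both should show the same full growth rate and yield. Histatin-5 should neither deepen the limitation at 0 µM nor prevent rescue at 5 µM, despite its tenfold excess over zinc.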